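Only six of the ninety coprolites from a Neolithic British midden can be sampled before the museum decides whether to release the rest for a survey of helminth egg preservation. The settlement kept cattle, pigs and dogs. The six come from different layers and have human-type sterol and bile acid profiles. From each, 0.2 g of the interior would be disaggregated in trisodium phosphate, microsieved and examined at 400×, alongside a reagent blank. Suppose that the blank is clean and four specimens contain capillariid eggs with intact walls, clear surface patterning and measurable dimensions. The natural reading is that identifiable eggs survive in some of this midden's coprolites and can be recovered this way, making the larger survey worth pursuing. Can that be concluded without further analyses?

The claim is limited to the survival and recovery of identifiable eggs in some of these coprolites. If it is correct, interior samples should yield eggs with intact, patterned walls while the blank yields none, as supposed here. What remains is whether the same result could arise without eggs having survived in the specimens.

Laboratory contamination is one route. However, contaminated reagents or equipment that supplied eggs to four samples would be expected to affect the blank too, and capillariid eggs are not ordinary airborne debris. Carry-over between specimens could inflate the number of positives, but it would still require at least one specimen to contain eggs.

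Later intrusion from soil or burrowing animals is another route. Eggs cannot move on their own and, at roughly 50 to 70 µm long, are readily strained out of water passing through compact material. Intrusion would have to place them inside four separate coprolites from different layers, which is much less plausible than their inclusion when the faeces formed.

Misidentification is a third possibility, since degraded eggs can be confused with fungal spores or with whipworm eggs. Here, intact walls, clear patterning and measurable dimensions provide the characters needed to recognise capillariids. The species may remain uncertain, but the claim does not depend on it.

The cattle, pigs and dogs raise the question of whose faeces these are. The combined sterol and bile acid profiles support a human origin, and even a wrongly assigned host would leave the eggs preserved in a coprolite from this midden. Similarly, capillariid eggs can pass through a person who has eaten infected liver. That would undermine a diagnosis of human infection, but such eggs demonstrate preservation equally well.

Finally, four positives out of six give only a loose estimate of the proportion among all ninety, and they do not show that more fragile egg types survive. Those are questions for the larger survey, whose justification requires only that there is recoverable material to study.

The conclusion can therefore be drawn without further analyses. The supposed result would show that identifiable eggs survive in some of these coprolites and can be recovered by this method, making the survey worth pursuing.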